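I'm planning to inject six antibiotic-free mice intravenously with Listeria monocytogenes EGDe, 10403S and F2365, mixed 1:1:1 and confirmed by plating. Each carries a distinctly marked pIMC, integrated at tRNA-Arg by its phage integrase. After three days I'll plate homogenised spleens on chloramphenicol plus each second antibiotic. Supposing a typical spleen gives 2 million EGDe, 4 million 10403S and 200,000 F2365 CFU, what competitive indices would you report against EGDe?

Your counts depend on each strain keeping its tag through three days without selection, so that is the first thing I would consider. A freely replicating plasmid could be diluted out, but pIMC cannot replicate in Listeria and is copied as part of the chromosome once integrated. It uses the PSA phage integrase, and efficient excision generally needs an additional phage factor that the vector does not supply. To create a tenfold deficit, F2365 would have to lose its tag from about 90% of cells while EGDe kept its own. Over a few tens of generations, that means roughly 5 to 10% loss per division, far beyond what is plausible for this kind of integrant.

The other question is whether the tagging works equally well in all three backgrounds, since F2365 is a serotype 4b strain and the others are 1/2a. The method needs a usable attachment site, an undamaged host gene and comparable recovery on selective agar. The tRNA-Arg site is conserved across these lineages, and integration restores the tRNA gene. Plating the inoculum on the same selective media, including IPTG if your second markers are inducible, accounts for ordinary differences in recovery. Any small marker cost is very unlikely to explain a tenfold gap.

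With a confirmed 1:1:1 input, I would report competitive indices against EGDe of 2.0 for 10403S and 0.10 for F2365, or +0.30 and −1.0 on a log10 scale, with EGDe equal to 1 by definition. Calculate each mouse's output ratio divided by the measured input ratio, then give the geometric mean across the six. In the day-three spleen after intravenous infection, 10403S is modestly ahead of EGDe and F2365 is about tenfold behind.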